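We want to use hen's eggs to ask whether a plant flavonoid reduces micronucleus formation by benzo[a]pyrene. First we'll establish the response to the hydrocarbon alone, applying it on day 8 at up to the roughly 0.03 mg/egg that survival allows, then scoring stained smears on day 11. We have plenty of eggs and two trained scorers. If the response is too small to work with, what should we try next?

The strength of your challenge is limited by how much the embryo can survive. If a treatment becomes lethal before it produces measurable damage, extra replicates mostly give a better estimate of background. Benzo[a]pyrene behaves that way on day 8, so expect a false negative, leaving your flavonoid nothing to reduce.

For a blank result with strong toxicity below 1 mg/egg, the next step is one application on day 9. This compound is then tolerated at about tenfold higher doses and is clearly positive, although the tolerance remains unexplained. Building up the dose over days 8, 9 and 10 is tempting, but has no demonstrated benefit for detection.

Repeat your range-finding on day 9, past 0.3 mg/egg if solubility permits. Test at least three doses that leave 40% or more viable, with solvent and positive controls, and keep day-11 sampling. Use a clearly positive dose from that series for the flavonoid experiment.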